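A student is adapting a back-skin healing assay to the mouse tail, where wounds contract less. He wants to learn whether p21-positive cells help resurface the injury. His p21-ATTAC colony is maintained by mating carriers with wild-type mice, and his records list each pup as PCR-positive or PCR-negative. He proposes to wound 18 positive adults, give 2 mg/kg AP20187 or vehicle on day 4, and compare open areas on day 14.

**Which animals should he use?**

He should breed homozygotes for both groups. His carriers have one copy, which probably makes too little caspase for this single dose to kill effectively. Intercrossing them gives one quarter homozygotes, so he needs about 18 ÷ 0.25 = 72 pups, typed with an assay that detects both inserted and empty alleles.

**When should he inject and measure?**

He should inject shortly before wounding and compare area, as a fraction of day 0, on days 1–3. Skin holds p21 mRNA ready and produces the protein within roughly 1.5–3 hours of injury. By day 4, the cells may already have done their work.

**What would make a negative result believable?**

He needs proof of killing, so he should stain for p21 protein at about 24 hours and score dermis and epidermis separately against vehicle. Overlapping curves from heterozygotes without that proof call for the same regimen in homozygotes. Findings vary among labs and may not transfer to tail skin, so he should include heterozygotes and a day 3 dosing cohort to check both recommendations.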